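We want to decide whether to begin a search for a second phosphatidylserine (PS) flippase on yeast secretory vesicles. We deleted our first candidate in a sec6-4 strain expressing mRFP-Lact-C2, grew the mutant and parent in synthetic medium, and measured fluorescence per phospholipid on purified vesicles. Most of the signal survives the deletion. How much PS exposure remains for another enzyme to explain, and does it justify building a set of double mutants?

First subtract the signal of PS-free vesicles from cells grown in the same medium, because the surviving fluorescence may need no second enzyme to explain it.

To see why, write fluorescence per phospholipid as F = B + kx. Here B is the PS-independent background, x is exposure relative to the parent, and k is the signal contributed by normal exposure. The parent gives B + k, and PS-free vesicles give B. The raw ratio, (B + kx) / (B + k), therefore stays above zero even when x is zero, however well probe expression is matched. Eliminating B and k gives:

x = (mutant − PS-free) / (parent − PS-free).

In synthetic medium, B can be around two-thirds of the parent's signal. A mutant with no exposed PS would then keep most of its fluorescence. That size is poorly established, so measure B as follows.

1. Grow the parent, the mutant and sec6-4 cho1Δ, which cannot synthesize PS, with the same probe and 1 mM ethanolamine. Prefer rich medium for its lower background, provided the cells survive warming in it.
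2. Shift to 37 °C for two hours. Lyse spheroplasts, clear at 13,000g and pellet at 100,000g. Float the membranes through 15–30% Nycodenz, with 0.1 M NaCl in the buffers.
3. Assay each fraction for fluorescence and phospholipid phosphate. Require a clean lipid peak that coincides with Pma1 and is missing from unshifted cells. Calculate F there and in adjacent fractions.
4. Obtain x for each independent preparation, report its uncertainty, which subtraction enlarges, and test the mutant against both controls. Overlapping controls permit no conclusion.

This derivation assumes a shared B and a linear response, both unproven, and covers only low-density vesicles.

If the mutant matches cho1Δ, there is no detectable exposure for a second flippase to explain. If it lies clearly above, a search becomes reasonable. Before attributing any loss to flipping, measure total vesicle PS to check its supply.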